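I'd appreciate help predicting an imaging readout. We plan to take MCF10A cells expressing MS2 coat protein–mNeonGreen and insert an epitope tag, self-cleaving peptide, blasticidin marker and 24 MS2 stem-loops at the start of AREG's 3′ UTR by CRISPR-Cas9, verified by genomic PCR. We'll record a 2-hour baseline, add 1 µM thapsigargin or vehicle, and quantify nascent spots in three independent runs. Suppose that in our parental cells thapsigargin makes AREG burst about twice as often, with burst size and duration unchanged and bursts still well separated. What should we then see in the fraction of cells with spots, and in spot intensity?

Let's start with what makes a spot. Polymerase transcribes the stem-loops, coat protein binds them, and we see a focus until those transcripts leave the gene. The fraction of time an allele is visible is approximately its burst frequency multiplied by the visible lifetime of a burst. Brightness depends on how many labelled transcripts are there together.

We should ask whether the engineered allele will respond like the native one, since we are adding roughly two kilobases and changing the 3′ UTR. That could alter transcript stability or residence time at the locus. But the promoter and upstream regulatory elements remain in place, and the marker is translated from the AREG message, so it brings no competing promoter. Altered stability mainly affects mature RNA, while a fixed change in residence time affects vehicle and drug alike. To change our prediction, the insert would have to alter the induction itself, and nothing here makes that likely.

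We might also worry that more frequent bursts would overlap, making spots brighter while the positive fraction saturates. We are told that they remain well separated, so this should be minor. With two tagged alleles, each visible an illustrative 5% of the time, doubling the frequency takes us from about 10% to 19% positive cells, which is still nearly twofold.

So, once the response develops, we should see about twice the fraction of cells with a spot in any given frame, relative to baseline and vehicle, with essentially unchanged intensity per spot. Individual traces should show similar peaks separated by shorter gaps. We should score this frame by frame, because the fraction of cells that ever show a spot during a long recording can approach its ceiling in both conditions.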